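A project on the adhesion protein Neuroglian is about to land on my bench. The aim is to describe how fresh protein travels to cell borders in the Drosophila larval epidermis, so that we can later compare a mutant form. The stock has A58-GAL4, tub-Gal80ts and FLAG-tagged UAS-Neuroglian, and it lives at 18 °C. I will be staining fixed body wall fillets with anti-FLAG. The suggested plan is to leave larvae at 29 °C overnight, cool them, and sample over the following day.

I should test a two-hour induction before committing to the overnight plan. What I need most is a first sample in which the tagged protein has not yet left the endoplasmic reticulum (ER). After a night of expression, old and new molecules would be mixed along the route, and cooling would not sort them out. In Gal80ts-controlled tissue, a surprisingly brief shift can give antibody signal in well-separated cells with the protein still in the ER. The timing for this driver and protein is unknown, so a pilot comes first.

1. I'll raise siblings at 18 °C and divide them into an unshifted group, a group given two hours at 29 °C, and a group warmed overnight. The warmed groups will be fixed straight from the incubator.

2. I'll stain all three for FLAG, with anti-Calnexin99 at 1:100. I'll search each fillet for individual labelled cells and image their full depth. Looking only at cell borders could make a useful sample seem empty, and I need the Calnexin channel to avoid calling ER puncta endosomes.

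3. I'll read the unshifted group first, because any staining there means a leak that I must fix. If every group is blank, I'll check the genotype and antibody. If only the overnight group stains, I'll try a longer pulse. If labelled cells merge, I'll try a shorter one.

4. When the controls are blank and the pulse gives scattered cells with ER puncta, I'll repeat that pulse and return the larvae to 18 °C. My first series will be fixed at 0, 1, 2 and 4 hours, and I'll adjust the spacing to the movement I see. Anti-Golgin84 at 1:100 will mark the Golgi, and I can cross in Rab5-CFP and Rab7-YFP for endosomes.

5. A mutant can look normal after a brief pulse and still show an endosomal defect after longer expression. When that stock arrives, I'll compare it with wild type after both short and long inductions before calling its trafficking normal.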